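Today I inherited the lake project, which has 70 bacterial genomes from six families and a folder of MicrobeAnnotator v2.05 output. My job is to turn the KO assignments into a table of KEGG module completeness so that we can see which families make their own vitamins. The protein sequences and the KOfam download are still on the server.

I could total the existing calls, but that risks crediting these bacteria with vitamins they cannot make. Where a KOfam profile has no bit score threshold, this annotator takes any hit, however poor. Selecting only KOfam calls would leave those errors in place.

So my main task is to find the thresholdless KOs in that download's metadata and strike them from every genome. If a vitamin module needs one, I will score the profile's own source sequences and use their minimum as its cutoff. Failing that, I will label the module unassessed.

Hits that pass existing thresholds stay. For proteins left unannotated, I will pull unfiltered hits with e-values of 1e-5 or less and scores of at least half the threshold, accepting a KO only when they are unanimous. Then I will recompute completeness from each protein's accepted hit with the lowest e-value.

Those relaxed cutoffs lack experimental validation, so I will inspect domains and gene neighbors wherever one call makes a family look self-sufficient.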